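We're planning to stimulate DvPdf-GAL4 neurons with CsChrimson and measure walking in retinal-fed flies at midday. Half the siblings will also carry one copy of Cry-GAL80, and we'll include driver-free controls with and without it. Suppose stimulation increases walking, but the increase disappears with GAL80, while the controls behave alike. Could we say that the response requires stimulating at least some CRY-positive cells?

Subtractions like this can leave part of the targeted group working, which makes the group look dispensable. Yours will indeed be incomplete. One Cry-GAL80 copy blocks this driver in the fifth s-LNv and the CRY-positive dorsolateral neuron, yet spares the PDF-positive small ventrolateral neurons despite their CRY, probably through insufficient repressor. A surviving response would thus be ambiguous.

You're asking about a response that vanishes, though. Cells that escape are stimulated in both sets of siblings, so they can't account for the difference. Only the cells that lost expression can, and those contain CRY. Run the experiment as designed. That outcome would support your claim, and point to the two CRY-positive evening cells.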